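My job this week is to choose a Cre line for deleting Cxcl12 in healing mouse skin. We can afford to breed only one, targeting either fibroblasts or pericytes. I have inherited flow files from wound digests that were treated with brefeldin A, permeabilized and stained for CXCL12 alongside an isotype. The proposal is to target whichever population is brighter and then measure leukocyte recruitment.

Deleting a gene helps only in cells that express it, and these files cannot tell me which those are. Their signal includes CXCL12 picked up from neighbors and held on the membrane, which survives brefeldin A and stains specifically. We could spend a year targeting cells that mostly collect the protein.

Before ordering, I need new digests, each split in two. I will stain one tube cold and intact before fixing and permeabilizing it, and the other afterward, keeping antibody dose and settings equal. Each tube gets its own background subtraction. The permeabilized median minus the intact median then estimates each population's internal pool. Since that pool could include endocytosed protein, I will also sort both populations for Cxcl12 qPCR, and check endothelium in case neither candidate is the main source.

I will choose the line where internal protein and RNA agree. The subtraction is rough, and I do not know whether capture matters in wounds. Dividing surface by total will show me that before we commit to breeding.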